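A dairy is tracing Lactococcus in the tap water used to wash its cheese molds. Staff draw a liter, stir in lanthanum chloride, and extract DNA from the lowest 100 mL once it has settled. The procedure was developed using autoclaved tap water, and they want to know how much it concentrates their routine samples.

If the retained tenth holds a fraction E of the cells, enrichment equals E/0.1. Uncaptured cells stay evenly dispersed, giving E = 0.1 and no enrichment. Lanthanum alone can fail this completely in fresh tap water despite working in autoclaved water.

To raise E, dissolve sodium bicarbonate to 20 mM (1.68 g per liter) before adding 0.2 mM lanthanum chloride. Adjusting pH between 7 and 9 does not help.

The gain is species-dependent and uncertain for Lactococcus, so spike non-autoclaved water and measure E as total floc copies divided by total copies in both phases, aiming above 0.6.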